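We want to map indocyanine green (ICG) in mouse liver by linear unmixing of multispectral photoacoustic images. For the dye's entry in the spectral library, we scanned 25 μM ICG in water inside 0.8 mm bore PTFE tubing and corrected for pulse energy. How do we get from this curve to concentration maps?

Unmixing needs a representative reference, so first derive what the tube contributes. Signal follows illumination F times absorption, and aqueous ICG adsorbs to PTFE, giving S = F × (A_solution + A_wall). Wall dye apparently aggregates, producing a ring, more equal bands and roughly a 20 nm redshift. Energy correction leaves A_wall intact.

Scan copper and nickel sulfate alongside in identical tubes. Cancel F using copper's cuvette absorbance: P = S × A_copper / S_copper. If nickel matches its cuvette spectrum while ICG alone forms a ring and shifts, reject this reference. Before mapping, try serum-like medium or different tubing, requiring a filled cross-section and cuvette agreement.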